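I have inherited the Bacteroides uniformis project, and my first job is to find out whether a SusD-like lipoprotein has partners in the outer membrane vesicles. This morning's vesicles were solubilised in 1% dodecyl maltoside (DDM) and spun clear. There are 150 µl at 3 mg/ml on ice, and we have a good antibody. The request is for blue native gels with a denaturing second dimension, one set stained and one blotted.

My answer will rest on spots lining up vertically, so a smeared lane could make me overlook a real partner. A clear tube does not reassure me. Vesicle lipid, the suspected source of smearing, stays in solution with the detergent, and spinning again is unlikely to shift it.

I will hold back 50 µl and wash the other 100 µl by adding 900 µl of chilled native buffer with 0.5% DDM. Then I will bring it down to 100 µl in a 100 kDa regenerated cellulose concentrator, trying 3,000 × g and pausing to mix. A smaller cutoff would pile up detergent micelles. Half of the washed material can have another round in 0.1% DDM.

After repeating the protein assay, I will load matched amounts of all three, adding G-250 at the last moment to a quarter of each DDM concentration. I should blot the filtrate too, as free lipoprotein might slip through.

The wash has only qualitative backing from a single species, so my own gels must decide. I want tight spots with the least handling.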